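Anaesthesia keeps a mouse still while electrodes record the spontaneous rhythm of its degenerating retina. Urethane does this well, but also makes the rhythm slower and its frequency range narrower, for unknown reasons. An investigator could take that regularity for a property of the retina.

Fluorescent reporters for the lipid PI3P are meant to mark certain membranes inside cells. By occupying the lipid, they also break up a central cluster of recycling vesicles, although cargo release continues normally. The mechanisms need not be related, but in both cases the means of observation helps to produce the pattern observed.

**Worked case**

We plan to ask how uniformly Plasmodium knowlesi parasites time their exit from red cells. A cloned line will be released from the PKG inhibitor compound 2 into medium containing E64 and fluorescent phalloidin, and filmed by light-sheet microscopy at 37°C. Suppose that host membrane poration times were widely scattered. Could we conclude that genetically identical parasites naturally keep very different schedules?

The whole distribution would come from cells exposed to a pathway inhibitor, and an intervention can reshape a spread as well as move an average. E64 holds the specimen in place, as urethane does, and poration persists, as cargo release does. We might therefore credit the parasite with variability supplied by the drug.

The analogy cannot give the direction, since urethane narrows its distribution. In P. falciparum, E64 can make vacuole rupture and poration both more scattered and about twice as late, and may obscure differences between lines. This is unexplained, is not found consistently across laboratories, and remains a suspicion for P. knowlesi.

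Measure the spread without E64, starting within about four minutes of washout and choosing the window from an E64-free pilot. Use host rupture as an upper bound wherever poration is too brief to catch. Then compare the mean and spread of vacuole rupture times with a separate E64 arm before calling any scatter natural.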